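Serum starvation is meant to clear the background from receptor assays. However, it can also deplete the cells' own growth factor, which probably explains why their self-stimulation vanishes. Added factor still works, so nothing seems amiss.

Ribosome-stalling drugs are meant to hold protein associations in place for detection. Harsh treatment can diminish them instead, probably because cells stop initiating translation. Both preparations provoke living cells into leaving the condition that the experimenter hoped to examine.

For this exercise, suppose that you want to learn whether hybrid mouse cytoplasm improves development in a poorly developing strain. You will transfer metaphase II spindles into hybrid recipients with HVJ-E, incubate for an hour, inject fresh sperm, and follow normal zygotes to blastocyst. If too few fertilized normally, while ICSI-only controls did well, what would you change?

The solution starts with the preparatory step that precedes the intended stimulus. Cells may respond to the first and no longer be ready for the second. Transfer stands where starvation or drug treatment stood, and metaphase arrest is the condition lost. The good controls never underwent transfer. You would lose embryos and might wrongly locate a defect in the donor chromosomes.

Specifically, aspiration and HVJ-E fusion can trigger activation, probably by calcium entry, allowing anaphase to begin during the incubation. The other two treatments are optional, but transfer is your experiment, so change its position.

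Inject the intact recipient first, avoiding its spindle. Immediately apply 2.5 µM cytochalasin B for 5–10 minutes and exchange spindles, giving half the karyoplast 40–60 seconds in HVJ-E and then 3–5 minutes of membrane contact. Wash thoroughly. Since laboratories have had mixed outcomes, run both orders on age-matched oocytes and check whether injecting first approaches the control rate.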